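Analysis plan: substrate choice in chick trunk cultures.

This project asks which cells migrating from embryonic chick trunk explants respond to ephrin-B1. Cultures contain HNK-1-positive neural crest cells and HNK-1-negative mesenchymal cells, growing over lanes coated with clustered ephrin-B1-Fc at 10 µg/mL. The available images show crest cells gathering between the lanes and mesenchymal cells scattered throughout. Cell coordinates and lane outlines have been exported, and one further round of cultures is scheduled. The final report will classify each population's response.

Mesenchymal cells will remain unclassified until 50 µg/mL has been tested alongside 10 µg/mL, because halting one cell type can take more protein than repelling another. Each dose will have an Fc control matched for molarity and clustering antibody. For each population, we will calculate D_on/(D_on + D_off), where D is cells per unit area. A score above 0.5, with controls near 0.5, will indicate accumulation and prompt time-lapse imaging to check for arrest. The fivefold increase is an unvalidated starting point for these cells, so negative findings will specify the doses tested.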